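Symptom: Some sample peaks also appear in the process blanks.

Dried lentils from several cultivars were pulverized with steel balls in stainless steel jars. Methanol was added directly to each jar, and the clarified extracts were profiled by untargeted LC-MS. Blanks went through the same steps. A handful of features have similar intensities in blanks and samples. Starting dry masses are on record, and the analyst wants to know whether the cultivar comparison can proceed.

Features shared with blanks arise because solvents, labware and the instrument each contribute a little background to every injection. Some are expected in any untargeted run.

Background is a more serious matter when steel beads have been shaken in plastic tubes and solvent is then added to those tubes. The scratched plastic releases compounds that can suppress real signals, and deleting blank features does not bring those signals back. That preparation calls for moving the dry powder to a clean tube and weighing it before extraction.

These lentils were milled in stainless steel, so the methanol met no scratched plastic wall. Extracting in the jar was appropriate, and there is no reason to repeat the preparation with a powder transfer.

Process the data as usual. Discard features whose sample intensity is below three times their blank intensity. Divide the remaining intensities by the starting dry mass, which is the right denominator because all the powder stayed in the jar for extraction. Then go ahead and compare the cultivars.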